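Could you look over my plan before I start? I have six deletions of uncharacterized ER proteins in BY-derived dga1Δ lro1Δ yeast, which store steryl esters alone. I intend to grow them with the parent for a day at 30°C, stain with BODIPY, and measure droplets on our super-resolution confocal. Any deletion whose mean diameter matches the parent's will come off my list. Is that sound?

Not yet, because you could discard a relevant gene. At 30°C these cells can have so few and such small droplets that even losing seipin changes little. At 37°C droplets are more numerous, and seipin mutants have both tiny and supersized ones. A larger steryl ester share probably contributes, although warming also alters membrane lipids. The benefit is established for Sei1 and Ldb16 mutants, so your six may or may not respond.

Add sei1Δ in the same background. Inoculate overnight precultures at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose, and shake at 200 rpm for 24 hours. Run both 30°C and 37°C this first time, and check viability. Stain with 1 µg/mL BODIPY 493/503, then compare size distributions in 0.05 µm bins, since the two extremes can cancel in your mean.

If sei1Δ is clearly abnormal at 30°C, stay there. If it stands out only at 37°C, score everything at 37°C. Set a deletion aside only when it looks normal beside a clearly abnormal control, allowing that subtle defects may remain.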